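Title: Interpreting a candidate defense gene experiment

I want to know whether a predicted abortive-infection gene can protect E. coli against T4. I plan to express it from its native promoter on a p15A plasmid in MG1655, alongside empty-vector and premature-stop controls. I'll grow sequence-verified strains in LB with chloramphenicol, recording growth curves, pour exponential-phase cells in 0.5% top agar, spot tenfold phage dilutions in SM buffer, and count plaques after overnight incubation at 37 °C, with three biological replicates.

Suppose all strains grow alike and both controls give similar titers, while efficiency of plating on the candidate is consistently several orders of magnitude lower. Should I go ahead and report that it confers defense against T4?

For a plaque to appear, T4 must adsorb, replicate, lyse its host and repeat that cycle through the lawn. The question is whether anything other than the candidate gene could interrupt those steps enough to lower plating by several orders of magnitude.

A sick host is one possibility, since abortive-infection genes can be toxic and poorly growing cells support plaques badly. The matching growth curves argue against this, and a native promoter on a modest-copy p15A plasmid limits the risk of gross overexpression. Chloramphenicol, the vector backbone, SM buffer and the top agar are shared with the controls, so any phage lost to those conditions should be lost equally on all three lawns.

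The inserted DNA might also act independently of its protein, or the strain might carry a chance receptor mutation. The premature-stop construct contains almost identical DNA yet plates like the empty vector, which ties protection to the intact reading frame. An unrelated resistance mutation is unlikely given verified strains and consistent biological replicates.

Concentrated spots can clear through lysis from without, or through abortive death of infected cells, without yielding progeny. Counting individual plaques along a dilution series avoids mistaking that clearing for productive infection, and such a mistake would tend to understate protection anyway.

What the assay leaves open is where the phage is stopped. Reduced adsorption, blocked DNA entry, genome destruction and death of the infected cell could all lower plaque counts. That would undermine a claim of abortive infection specifically, but each is compatible with protection against T4.

Given these results, the risk of a misleading conclusion is low, and reporting can go ahead as planned. The data would support, with high confidence, the statement that the gene confers defense against T4 when expressed from this plasmid in MG1655.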